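An alteration aimed at one function often disturbs another, because functions depend on shared parts. The combined outcome is then easily mistaken for the effect of the intended change.

Consider the phosphorylated protein tails that 14-3-3 proteins recognise. The residue following the phosphate serves both the binding partner and the kinase that attaches the phosphate. Deleting it impairs both steps, so in cells a moderate fall in affinity can resemble total loss.

RNA helicases offer a second example. They release partners as they consume ATP, so blocking hydrolysis by mutation ought to trap the complex. In some cases the mutant instead captures less partner than wild type does, possibly because its conformation has changed as well.

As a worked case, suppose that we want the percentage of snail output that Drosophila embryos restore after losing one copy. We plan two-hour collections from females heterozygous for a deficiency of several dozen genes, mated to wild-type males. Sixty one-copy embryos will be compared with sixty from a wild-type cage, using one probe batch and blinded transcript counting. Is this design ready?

Here too, one lesion acts in two places. Reducing the embryo's snail dose corresponds to removing the binding contact or stopping hydrolysis. Reducing dozens of gene doses in the mother corresponds to hampering the kinase: it probably changes an earlier step, the making of the egg.

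Analogy cannot give the sign of the error. For snail, maternal carriage can increase zygotic expression, moving the one-copy to two-copy ratio from about three quarters to nearly one. We would report complete compensation where only about half occurs, however many embryos we counted.

The design therefore needs both cross directions, run side by side. For the main estimate, mate deficiency males to females of the control mothers' genotype. Calculate the ratio R for each direction, convert it to percentage compensation as 100 × (2R − 1), and bootstrap embryos for intervals. Where the directions differ, present both and rely on the maternally matched value.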